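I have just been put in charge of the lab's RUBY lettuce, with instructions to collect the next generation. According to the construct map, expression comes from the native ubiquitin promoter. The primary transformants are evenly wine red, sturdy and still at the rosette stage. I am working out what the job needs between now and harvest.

That color worries me more than the vigor reassures me. Lettuce this red can show yellow pollen and still self only about 0–50 seeds, probably because it is male sterile. Simply bagging the plants could lose me whole lines. I'll start weekly wild-type sowings today, dab their pollen onto the stigmas from the very first flower, tag those heads and gather them two weeks later. The evidence is sparse, so I'll leave some heads alone to check selfing. If we ever need plentiful seed, I'll propose a weaker cassette.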